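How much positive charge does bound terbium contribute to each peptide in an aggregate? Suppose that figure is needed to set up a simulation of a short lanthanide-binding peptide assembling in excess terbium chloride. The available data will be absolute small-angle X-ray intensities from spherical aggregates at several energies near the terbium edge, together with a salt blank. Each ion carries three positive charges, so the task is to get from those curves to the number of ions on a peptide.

Start with one ion. Near its edge, its scattering factor is f₀ + f′(E) + if″(E). A particle's contrast against the solution is therefore

Δρ(E) = Δρ₀ + Δn(f′ + if″),

where Δρ₀ is the nonresonant contrast and Δn is the terbium number density in excess of the bulk. Squaring the magnitude gives the blank-subtracted intensity:

I(q,E) = K(q)[Δρ₀² + 2f′Δρ₀Δn + (f′² + f″²)Δn²].

K(q) contains the particle concentration and the size-averaged sphere scattering. The bracket holds the nonresonant, cross and resonant terms. None of them refers to binding, so any terbium enrichment survives the blank.

A homogeneous peptide–metal model writes the internal terbium density as n = rp, with p peptides per unit particle volume and r ions per peptide. Every ion must then contribute to r. For this system, r comes out roughly ten times too large, and the calculated charge inherits that factor.

The essential step is to give metal a second place to be:

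n = rφ₁c₁ + φ₂c₂.

Here φ₁ and c₁ are the volume fraction and number density of the peptide–terbium complex, while φ₂ and c₂ describe peptide-free terbium chloride. Water fills the remaining fraction, 1 − φ₁ − φ₂. The same three components set Δρ₀ through their volume-weighted electron densities. The added term probably represents accumulated unbound salt, although it could instead absorb errors in peptide contrast or hydration.

To apply this, subtract the blank at each energy and extract the three scattering terms. Fit them jointly, varying r, both solute densities, both solute volume fractions, the particle concentration and the size distribution. Since the two contributions to n can trade off, r is an estimate that depends on the model. Expect about two, counting ions outside the single pocket.

Set the bound terbium's charge in the simulation to +3r per peptide, with r taken solely from the complex.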